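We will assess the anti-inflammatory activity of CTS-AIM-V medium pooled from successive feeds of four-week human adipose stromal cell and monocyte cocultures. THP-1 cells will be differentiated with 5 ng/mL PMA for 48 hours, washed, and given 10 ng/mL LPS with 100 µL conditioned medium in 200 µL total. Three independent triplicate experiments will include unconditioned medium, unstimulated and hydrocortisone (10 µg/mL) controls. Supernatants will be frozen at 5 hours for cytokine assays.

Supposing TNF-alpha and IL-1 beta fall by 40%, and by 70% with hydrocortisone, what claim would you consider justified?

Your assays report the immunoreactive cytokine present after five hours, so the question is what could lower it if the medium had no anti-inflammatory activity. Effects of AIM-V itself, including its albumin and antibiotics, are covered by the unconditioned control. Any TNF-alpha or IL-1 beta carried over from the coculture would add signal and tend to hide suppression.

Spent medium could make the cells less productive through nutrient depletion, acidity or toxicity. However, this is pooled from successive feeds, so it hasn't sat on cells for four weeks. Half of each well is also fresh medium, and the exposure is short. Starvation or cell loss sufficient to remove 40% of the output is unlikely under those conditions, and injury to LPS-stimulated macrophages often increases IL-1 beta release. Lactate might contribute a little, but would probably need to be unusually high to explain the whole effect. A viability reading on the remaining cells would be a simple confirmation.

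Soluble receptors from the coculture could also mask cytokine from the assay antibodies. They would have to hide substantial, similar fractions of two unrelated cytokines, which is less plausible than reduced production, particularly as stromal cells and monocytes make suppressive mediators such as PGE2 and IL-10. With inactive medium, I would expect values near or above your LPS plus unconditioned medium control.

You would be justified in claiming that the conditioned medium, at 50% by volume, has anti-inflammatory activity in vitro, lowering LPS-induced TNF-alpha and IL-1 beta release from THP-1 macrophages by about 40% at five hours, compared with 70% for 10 µg/mL hydrocortisone. That claim applies to this pool and these doses. It doesn't identify the active factor, show that coculture is necessary, or establish relative potency or efficacy in vivo.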